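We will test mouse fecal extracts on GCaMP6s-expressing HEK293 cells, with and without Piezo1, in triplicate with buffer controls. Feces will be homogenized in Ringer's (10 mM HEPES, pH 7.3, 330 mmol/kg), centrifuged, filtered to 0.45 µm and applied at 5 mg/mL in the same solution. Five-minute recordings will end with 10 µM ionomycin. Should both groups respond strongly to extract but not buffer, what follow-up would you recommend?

A response in both groups would point away from Piezo1, but first ask whether the extra light comes from the cells. Feces contain flavins, bile pigments and dietary compounds, some of which fluoresce in the GCaMP channel and pass through your filter. Neither buffer nor ionomycin controls for that. To mimic a strong response, the extract would have to be several times brighter than resting GCaMP6s, which is conceivable in widefield imaging because the resting sensor is dim. However, it would produce a sustained step that also covers bare glass, whereas calcium responses are confined to cells and usually rise and decay.

Dissolved fecal material also changes the Ringer's. At 5 mg/mL, I would roughly estimate an addition of no more than a few tens of mmol/kg to your 330, and HEPES should limit the pH shift. Neither is likely to explain a strong response, and both are quick to measure. Your buffer control covers flow and filter leachates, provided it is filtered and delivered identically.

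Filtration also leaves in proteases, bile acids, nucleotides and microbial metabolites. HEK293 cells have their own protease-activated and purinergic receptors, and even nanomolar trypsin can raise their calcium. This is the likeliest source of a large signal, and it could mask a smaller Piezo1 contribution.

I would therefore check cell-free regions in the recordings and apply extract to cells lacking GCaMP. If the signal is cellular, as I expect, report a response that does not require Piezo1, bearing in mind that parental HEK293 cells can express a little unless it is knocked out. Then run a dilution series in both groups, with Yoda1 confirming the difference in functional channel. Identify the activity using heat, serine protease inhibitors, apyrase and a 3 kDa size cut, and use calcium-free buffer to distinguish influx from store release. Pursue Piezo1 only if a dilution or fraction separates the groups.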